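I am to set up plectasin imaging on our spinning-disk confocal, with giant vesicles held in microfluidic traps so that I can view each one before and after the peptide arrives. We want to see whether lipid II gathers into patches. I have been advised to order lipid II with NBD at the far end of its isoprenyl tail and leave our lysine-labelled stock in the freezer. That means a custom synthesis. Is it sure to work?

Yes, the tail probe does reveal plectasin clusters in giant vesicles. With our lysine-labelled stock I would see no clusters, even though plectasin assembles on membranes containing lipid II. Trapping the vesicles and using a spinning disk leaves the probe and peptide unchanged, so it won't rescue the old stock.

What I can't assume is that the tail-labelled molecule behaves exactly like native lipid II. Its patches also report on the lipid, so showing that the peptide itself assembles takes a measurement without dye.

I'll make DOPC vesicles with 0.4 mol% tail probe, image them in the traps, and flow in 1 µM plectasin. A second channel will receive only buffer, giving me untreated vesicles that have seen the same flow and illumination. For confirmation, I'll ask the atomic force microscopy facility to image plectasin on bilayers containing 1% unlabelled lipid II, alongside bilayers lacking it.

The synthesis is worth paying for, and I'll place the order.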